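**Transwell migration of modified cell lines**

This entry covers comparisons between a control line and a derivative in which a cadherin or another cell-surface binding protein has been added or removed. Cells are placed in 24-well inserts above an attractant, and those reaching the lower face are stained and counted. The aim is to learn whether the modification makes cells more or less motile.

1. Seed about 2 × 10⁴ cells per insert, even for slow lines. Heavy seeding lets stickier cells retain each other on top, which can invert the result.
2. Fix as soon as migration is countable, confirming before swabbing that both lines are mostly single. Longer incubations allow aggregation.
3. Include inserts with 2 × 10⁵ cells, fixed simultaneously, to reveal any effect of crowding.
4. Report the modified-to-control ratio for each density, because pooling hides disagreement. When they differ, the sparse ratio better reflects individual motility.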